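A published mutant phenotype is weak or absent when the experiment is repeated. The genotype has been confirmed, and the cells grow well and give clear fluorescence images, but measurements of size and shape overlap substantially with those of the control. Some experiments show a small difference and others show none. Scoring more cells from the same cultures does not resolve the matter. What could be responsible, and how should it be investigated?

The likeliest explanation is that the phenotype depends on conditions that vary between experiments. More cells cannot help, because the culture is the true replicate.

- Growth conditions may mask it. Match the published medium, temperature and density, then vary each, measuring during steady exponential growth.
- The mutant may have adapted or acquired suppressors, especially if it grows better than reported. Compare early frozen stocks and freshly derived mutants.
- Genetic background may matter. Use the true parent and a complemented mutant.
- A fluorescent marker may suppress it. Lifeact-GFP, for example, alters actin dynamics and can partly correct a fission yeast polarity mutant's shape. Yours may be harmless, so check by measuring mutant and control with and without it.
- Mixed cell cycle stages may hide a difference, so compare equivalent stages.

The quickest test is to grow the authors' mutant and control beside yours under their protocol. Score blind on at least four days, comparing paired culture means. If fresh, untagged mutants still show little difference, the published effect was probably overestimated.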